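Living samples remember their recent conditions, even in a standardised test.

Rat fat from a fed donor at midday responds to angiotensin II in culture by lowering a fat-handling enzyme's mRNA. Fat from a fasted donor does not, probably because a relay protein is scarce.

Cereal leaves, frozen and thawed in the laboratory, give fluorescence readings that predict winter survival better if the plants have already endured weeks of frost, possibly because their membranes have adapted.

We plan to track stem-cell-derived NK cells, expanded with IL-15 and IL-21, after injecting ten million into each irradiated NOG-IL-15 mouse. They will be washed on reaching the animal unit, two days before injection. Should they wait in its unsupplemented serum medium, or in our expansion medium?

A holding period is part of the history that cells take into a test.

| Material | History | Test |
|---|---|---|
| Fat | Feeding | Hormone |
| Leaves | Frost | Freezing |
| NK cells | Cytokines | Transfer |

Blood-derived NK cells straight from expansion can cause acute, donor-dependent weight loss, probably through activation. Ours might too, costing us animals, but that is a suspicion, and even blood-derived results vary between labs.

Favour the unsupplemented medium. Whereas fasting spoils the fat assay, two to four cytokine-free days can make blood-derived cells tolerable without lowering engraftment. Give 0.9 Gy four days before transfer. Check by splitting one batch between both media, then comparing viability, daily weights and engraftment, with irradiation-only controls.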